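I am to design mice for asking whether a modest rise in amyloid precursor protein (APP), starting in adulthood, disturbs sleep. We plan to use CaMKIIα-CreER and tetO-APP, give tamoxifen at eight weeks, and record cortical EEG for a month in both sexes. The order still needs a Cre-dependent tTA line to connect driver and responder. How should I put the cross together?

The line I have to pick sits in the middle of a relay, and my instinct is to pick it by its specifications. But specifications are earned with other partners. When each step depends on the one before, a single poor handover can leave nothing at the end, however well the parts perform elsewhere.

Here Cre must remove a stop cassette, the converter must make tTA, and tTA must switch on APP. Instinct would choose ztTA, for its strong CAG promoter and better showing with a fluorescent reporter. If that relay were silent, I would record a month of ordinary sleep and conclude that extra APP does nothing to it.

In fact, ztTA can give no detectable cortical transgene with this driver and responder, whereas ROSA-LNL-tTA brings total APP to two or three times endogenous. Nobody knows why, and the evidence is narrow, but it is enough to set my default.

I'll order ROSA-LNL-tTA and breed about four mice each as nontransgenic, responder only, converter plus responder, untreated triples and induced triples. Two weeks after tamoxifen, I'll blot cortex with the human-specific antibody 6E10 beside a known positive lysate, then measure total APP with Y188. Breeding for the EEG cohort starts once the induced triples show the protein.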